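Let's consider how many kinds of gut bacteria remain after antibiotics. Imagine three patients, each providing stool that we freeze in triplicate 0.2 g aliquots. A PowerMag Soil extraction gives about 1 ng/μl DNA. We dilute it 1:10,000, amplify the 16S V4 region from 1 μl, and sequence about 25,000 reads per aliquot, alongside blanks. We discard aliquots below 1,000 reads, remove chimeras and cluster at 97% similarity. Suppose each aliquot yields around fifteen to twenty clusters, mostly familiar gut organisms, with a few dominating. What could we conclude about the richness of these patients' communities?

It helps to work out how much template reaches the PCR. Diluting 1 ng/μl by 10,000 leaves 0.1 pg in your 1 μl. A typical bacterial genome weighs roughly 4 fg, so that is about 25 genome equivalents, or around a hundred 16S copies. There will be fewer if some of the DNA is human.

Your 25,000 reads therefore resample about a hundred starting molecules. A taxon at 1% will often be missed, and one at 0.1% will usually be absent. Even a community of hundreds of unevenly abundant species could give fifteen to twenty clusters with a few dominating. Agreement between aliquots would not reassure me, since they share the same bottleneck, and rarefaction curves would plateau misleadingly. Nor would the error cancel against untreated stool diluted to the same input, because richer communities lose more taxa.

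Reagent contaminants and reads leaking between samples could also supply some clusters at this input. Mostly gut organisms and clean blanks would argue against reagents dominating, but neither tells you what was lost in dilution.

You could conclude that the dominant organisms recurring across aliquots are probably abundant in these patients, but not that only fifteen to twenty kinds remain or that antibiotics reduced richness. The count is at best a lower bound. Repeat the PCR with about 1 ng of undiluted extract, or 1:10 if inhibition requires it, measure input copies by 16S qPCR, and check that richness levels off as template increases.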